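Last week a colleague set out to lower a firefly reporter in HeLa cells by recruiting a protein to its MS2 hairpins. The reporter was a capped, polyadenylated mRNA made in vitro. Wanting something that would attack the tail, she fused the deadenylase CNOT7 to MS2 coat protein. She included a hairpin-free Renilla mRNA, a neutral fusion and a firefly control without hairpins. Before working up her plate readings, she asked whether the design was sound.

The design is sound. Matching effectors to RNA ends causes trouble when the target is circular, because it leads people to discard CNOT7 and DCP1A, which repress circles strongly when tethered. Her reporter is linear and has a tail, so no good candidate was excluded on those grounds, and CNOT7 is a standard choice. She should proceed as usual, dividing firefly/Renilla with CNOT7 by firefly/Renilla with the neutral fusion. If that value falls while raw Renilla and the hairpin-free control hold steady, she can report tethered repression.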